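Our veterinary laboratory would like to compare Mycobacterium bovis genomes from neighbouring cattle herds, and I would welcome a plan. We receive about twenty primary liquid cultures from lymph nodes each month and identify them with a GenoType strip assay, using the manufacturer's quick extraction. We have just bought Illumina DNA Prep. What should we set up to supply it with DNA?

The usual approach is to introduce CTAB extraction, because alkali denatures DNA and tagmentation requires duplexes. Its flaw is that it dismisses your alkaline GenoLyse kit untested. With human tuberculosis cultures, that kit can match CTAB after clean-up. Even that evidence is thin, so check your bovine cultures by splitting several between both methods, including poor growers.

1. Heat-inactivate the cells, wash them in saline and treat them with DNase.
2. Run GenoLyse with ten minutes at 95°C, then centrifuge for ten minutes at 21,000 × g.
3. Add 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol to 190 µL of supernatant.
4. Chill for an hour at −20°C, pellet for ten minutes at 4°C, rinse with 70% ethanol and dry.
5. Take up in 20 µL of water and purify with 20 µL of AMPure XP beads.

Do not choose reagents by yield, since Xpert sample buffer can give impressive readings and useless libraries. Amplifying about 600 bp of mycobacterial DNA helps expose such failures. Keep GenoLyse if its library concentration, fragment size, mapping and depth hold up beside CTAB.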